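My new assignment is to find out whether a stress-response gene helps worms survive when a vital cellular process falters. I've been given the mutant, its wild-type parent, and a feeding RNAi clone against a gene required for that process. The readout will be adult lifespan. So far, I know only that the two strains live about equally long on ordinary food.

Most people would begin with the strongest knockdown available. But a protective pathway can compensate for only so much, and beyond that point both strains may die equally fast. I need an injury that wild type can partly withstand.

I'll therefore test IPTG concentrations above and below 0.25 mM, which is only a starting guess, and keep one that shortens wild-type life clearly but modestly. There I'll compare each strain's proportional loss against its own induced empty-vector control. Shared early death will tell me to induce less, and no response to induce more.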